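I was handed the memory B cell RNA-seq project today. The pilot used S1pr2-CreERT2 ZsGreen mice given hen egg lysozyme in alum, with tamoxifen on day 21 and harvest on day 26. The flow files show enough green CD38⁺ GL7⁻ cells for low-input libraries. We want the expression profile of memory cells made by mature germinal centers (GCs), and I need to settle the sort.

Does day 21 labeling guarantee GC origin? It doesn't, because the driver keeps tagging activated cells that turn straight into memory. Half my RNA could come from cells that differ in hundreds of genes.

I could take only IgM⁻ IgD⁻ cells, but I'd lose about half my target and could speak only about switched memory. Lysozyme bait might actually concentrate the wrong cells.

So I need a division record, which means breeding in Vav-tTA and Col1a1-tetO-H2B-mCherry. On day 18, I'll inject 2 mg doxycycline intraperitoneally and start six days of water containing 1 g/L with 5% sucrose. Each division will then halve the red signal. Tamoxifen and harvest can stay put.

I'll sort green memory cells that are mCherry-low, drawing the line between each mouse's follicular and GC cells, and label the libraries "predominantly GC-derived."

Not every lab sees the same thing, so I'll collect the high cells too and check that the low ones have more mutations, CD80, and PD-L2.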